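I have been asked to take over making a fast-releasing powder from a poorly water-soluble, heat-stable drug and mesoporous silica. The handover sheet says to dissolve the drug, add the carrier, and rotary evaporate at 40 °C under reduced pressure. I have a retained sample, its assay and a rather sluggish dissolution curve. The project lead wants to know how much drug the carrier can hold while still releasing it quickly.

A quick loading series on the inherited settings could understate what the silica can hold. Cool evaporation can leave crystals, probably because the solution saturates before adsorption is finished, and I would mistake the slow release for overloading. I need to fix the temperature first.

I will pick a good solvent for the drug. For fenofibrate that would be ethyl acetate, with 2.4 g of drug and 5.6 g of silica in 100 mL. I will turn the flask at about 50 rpm, vented to atmospheric pressure, and let it boil until the visible liquid is gone, allowing up to about 30 minutes. The pump stays off throughout, since vacuum would cool the boiling liquid whatever the bath reads. Afterwards I will dry below 10 mbar for 30 minutes and measure residual solvent. The best drying temperature is unsettled, so I will record mine.

The support for this is limited to fenofibrate on one silica at laboratory scale, with heat and pressure effects unseparated, so I also need a matching 40 °C batch. Both get two hours of non-sink dissolution to catch precipitation, even if both look amorphous. I will calculate f2 = 50 log10[100/√(1 + D)], where D is the mean squared difference in percent released across time points. A value below 50 means the profiles differ.

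Both also get calorimetry and X-ray diffraction, since diffraction can find traces that calorimetry misses. With fenofibrate, melting near 80 °C would suggest external crystals, and 60–65 °C confined ones.

Only then will I vary the loading. Around 20–30% is reasonable for fenofibrate in 16–19 nm pores, with crystallization increasingly likely above that, but my drug needs its own limit. I will repeat the measurements after eight weeks in closed vials at 40 °C and 75% humidity before naming one.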